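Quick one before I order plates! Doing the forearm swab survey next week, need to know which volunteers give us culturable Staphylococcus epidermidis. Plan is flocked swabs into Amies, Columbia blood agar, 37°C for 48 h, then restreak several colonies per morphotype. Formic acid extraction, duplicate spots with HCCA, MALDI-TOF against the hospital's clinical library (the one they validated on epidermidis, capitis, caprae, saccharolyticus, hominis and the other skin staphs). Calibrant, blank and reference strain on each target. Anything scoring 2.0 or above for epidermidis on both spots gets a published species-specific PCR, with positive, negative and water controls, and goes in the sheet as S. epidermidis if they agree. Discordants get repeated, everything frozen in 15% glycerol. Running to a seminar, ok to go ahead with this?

What matters here is whether any step would lose living Staphylococcus epidermidis or give its name to something else. Amies medium preserves staphylococci well, and flocked swabs release them readily. Some growth in transit could alter proportions, but the survey only asks whether each volunteer yields the organism. Blood agar also supports competing skin flora, although forearms are usually sparsely colonised, so serious overgrowth is unlikely. Different staphylococci can look alike, which is reasonably covered by allowing 48 hours for colonies to develop and restreaking several of each appearance.

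The preparation could in principle distort the spectra. Blood agar carried over with a colony can contribute foreign peaks, but extraction reduces that background, and a poor spectrum tends to give a low score rather than a confident wrong name. Formic acid can modify proteins on prolonged contact, yet brief extraction followed by HCCA is the chemistry that clinical libraries are built around. It also kills the sampled cells, which is harmless because the restreaked culture remains available for PCR and freezing. Staphylococci store well in 15% glycerol.

The most plausible misidentification involves close relatives such as S. capitis, S. caprae and S. saccharolyticus. That would be a real concern if the library lacked them, since an absent species can match its nearest neighbour, although labs report mixed results on whether such matches reach the species threshold. Here the library has been validated on those very organisms. Duplicate spots share an extract and could share an error, but the species-specific PCR tests a separate biological property. The blank and water controls address contamination, while PCR inhibition would produce a disagreement that triggers a repeat.

A negative volunteer could still carry the species at low abundance or elsewhere on the body. That does not undermine the stated aim, which concerns what can be cultured from these swabs.

The remaining risk of a wrong entry appears small, and confidence in the workflow for this purpose is high. Order the plates and go ahead as planned.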